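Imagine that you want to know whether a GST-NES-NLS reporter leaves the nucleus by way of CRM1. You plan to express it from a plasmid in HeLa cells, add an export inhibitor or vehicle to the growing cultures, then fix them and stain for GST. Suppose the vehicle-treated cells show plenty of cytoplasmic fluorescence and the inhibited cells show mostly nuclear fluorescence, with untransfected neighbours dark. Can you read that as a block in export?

Some of you will recognize this reporter and want to reach for Triton. Remember where that helps. When we add recombinant cargo to semi-permeabilized HeLa cells, cytoplasmic background can hide the result, probably because the protein sticks to what remains of the cytoplasm. There we put 0.01% Triton X-100 in the transport mix to lower the background, and we verify that the nuclei stay sealed.

Now, where did today's protein come from? The cells made it themselves, and they were alive and whole until fixation. There is no transport mix to supplement, and no extracted cytoplasm being bathed in added cargo. A shuttling protein spends part of its time in the cytoplasm, so that fluorescence is part of the distribution you set out to measure. The dark neighbours tell you that the antibody is seeing the reporter.

So leave the culture medium free of detergent. Fix, permeabilize for staining in the normal way, and compare nuclear-to-cytoplasmic ratios in cells with similar expression. Read the shift into the nucleus as inhibited export.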